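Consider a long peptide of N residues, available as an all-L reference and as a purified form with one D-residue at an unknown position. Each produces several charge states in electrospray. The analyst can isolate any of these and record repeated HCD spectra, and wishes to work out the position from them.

Identical fragment masses leave only intensities to compare. Dividing by total matched intensity removes sample amount, and subtracting the reference removes normal cleavage preferences. What remains depends on precursor charge: 3+, despite less mobile protons, can lack the marker that 4+ shows. Evidence is narrow, so choose the charge using a known central epimer.

Central inversions enhance cleavage about one or two bonds towards the C-terminus. Because y(n) forms after residue N − n, the strongest significant y²⁺ gain implies N − n or N − n − 1, within roughly three residues. Flat profiles exclude nothing.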